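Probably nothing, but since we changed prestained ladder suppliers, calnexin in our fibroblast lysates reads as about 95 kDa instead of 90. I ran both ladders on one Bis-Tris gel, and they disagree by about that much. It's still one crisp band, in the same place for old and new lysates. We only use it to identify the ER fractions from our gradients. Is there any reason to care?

No, your side-by-side gel shows that the ladder accounts for the difference. The attached dyes alter how prestained markers migrate, so suppliers often disagree by this much. Note the new ladder in your records and keep using that band to identify your ER fractions.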